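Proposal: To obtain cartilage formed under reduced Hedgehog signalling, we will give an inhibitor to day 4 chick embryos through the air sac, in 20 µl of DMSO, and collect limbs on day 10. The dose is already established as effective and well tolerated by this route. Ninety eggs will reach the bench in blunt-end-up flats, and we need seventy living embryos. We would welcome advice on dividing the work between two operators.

Review: One might fear that the inhibitor will kill too many embryos, but its dose is already known to be tolerated.

The division of labour matters more, because a handover creates a queue. Specimens queuing after a local dose stay in whatever posture suited the injection, which may keep sensitive tissue against the liquid at its strongest.

If one person injects a flat and passes it on for sealing, every embryo waits at the top of its yolk, immediately below the air sac. Laboratory experience suggests that a few minutes of this raises mortality, probably through contact with concentrated DMSO. Nobody can tell you how many you would lose, but you have only twenty to spare, and the shortfall would probably be blamed on the inhibitor.

Let one operator candle, label and keep records, while the other takes each egg through drilling, dosing and sealing without a break. Paraffin must be molten beforehand. The sealed egg should be lying horizontally within seconds of the dose, before the next is lifted, so that no dosed egg ever returns to a flat. Please specify side-lying racks for both the bench and the incubator.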